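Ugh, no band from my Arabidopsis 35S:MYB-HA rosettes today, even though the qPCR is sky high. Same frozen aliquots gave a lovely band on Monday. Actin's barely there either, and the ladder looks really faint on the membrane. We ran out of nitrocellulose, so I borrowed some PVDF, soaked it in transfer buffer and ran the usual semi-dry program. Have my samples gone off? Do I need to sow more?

Your samples are probably fine, and there's no need to sow more yet. It sounds as though the PVDF wasn't wetted in methanol first. Unlike nitrocellulose, it is too hydrophobic to wet in transfer buffer, so it binds very little protein. The faint ladder is the giveaway, because degraded samples couldn't cause that.

Run a fresh gel from the same aliquots, then do the following:

- Dip the PVDF in 100% methanol for 15 to 30 seconds, until evenly translucent. Ethanol also works.
- Rinse briefly in water and equilibrate in transfer buffer for at least five minutes.
- Keep it wet while building the stack, roll out bubbles and use your usual program. If white dry patches appear, rewet in methanol.
- Stain with Ponceau before blocking. A strong ladder and an obvious Rubisco band near 55 kDa mean it's worth carrying on with Monday's antibody conditions.

Reprobing today's membrane is unlikely to help, since most of the protein never bound. If you image by fluorescence, check that the borrowed PVDF is the low-fluorescence kind, or wait for nitrocellulose.

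If you did use methanol, or the repeat is still faint, stain the gel with Coomassie after transfer. Lots of leftover protein and ladder suggests poor contact, a dry stack or a buffer problem, so make fresh buffer, soak the filter papers thoroughly and clean the electrodes. An empty gel and an empty membrane suggest protein passing through, which a second membrane behind the first will reveal. In that case, shorten the run.

I'd only suspect the samples if the ladder transfers well but Rubisco and actin are weak or smeared, or actin returns without your MYB. Transcription factors can suffer from repeated thawing, so try an untouched aliquot or extract from any remaining rosettes, and freeze it in single-use portions.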